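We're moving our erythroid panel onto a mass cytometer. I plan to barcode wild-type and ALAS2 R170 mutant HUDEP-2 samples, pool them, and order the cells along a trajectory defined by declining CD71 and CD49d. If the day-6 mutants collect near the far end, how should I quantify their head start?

Heme-deficient ALAS2-mutant HUDEP-2 cultures have lower CD71 and CD49d than wild type despite holding a smaller share of mature-looking cells. A trajectory built on those proteins inherits that conflict, whatever instrument detects them, so position alone cannot demonstrate a head start.

Because mass cytometry destroys the cells, reserve some of each sample before pooling. Spin them onto slides, apply May-Grünwald-Giemsa, and score the fraction at each stage. Label your axis as marker expression, plot the slide scores alongside it, and say which measurement supports each statement about maturity.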